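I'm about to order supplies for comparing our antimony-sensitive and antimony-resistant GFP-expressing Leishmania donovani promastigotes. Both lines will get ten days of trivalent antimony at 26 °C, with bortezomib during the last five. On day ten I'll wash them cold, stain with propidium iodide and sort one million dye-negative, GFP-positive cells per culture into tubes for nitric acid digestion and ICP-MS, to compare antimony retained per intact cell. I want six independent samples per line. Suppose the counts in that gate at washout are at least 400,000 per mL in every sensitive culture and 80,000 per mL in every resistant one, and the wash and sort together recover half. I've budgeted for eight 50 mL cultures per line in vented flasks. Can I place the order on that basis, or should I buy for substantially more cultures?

The resistant line sets our limit. At 80,000 gated cells per mL, 50 mL holds four million, and recovering half gives us two million, twice what we need. The sensitive line gives ten million. Each flask can therefore supply its own sample without pooling.

Let's see whether anything along the way eats that margin. Ten days of antimony, with bortezomib on top, could kill many cells or dim their GFP, but our counts are taken after both treatments and in the very gate we will sort. Subtracting for death again would count it twice. It is odd that the resistant line gives fewer cells, but whatever the reason, we have budgeted on its lower figure. Vented flasks can lose water, yet we would have to fall below 25 mL to miss the target, which is implausible for ordinary incubation at 26 °C.

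Next, cells can stay in the supernatant, stick to tubes, clump or be aborted at the sorter. All of that is already inside our stated recovery of half. Dead cells and debris may lengthen the sort, but more flasks would not shorten it.

Then we have the antimony itself. It could be pumped out while cells wait, particularly by the resistant line, though keeping them cold, as at your wash, slows that. It could also be carried over in the surrounding fluid, but washing and dilution in sheath remove most of it. Anything leaking after collection still reaches the digest if we digest the tube's contents. ICP-MS is very sensitive to antimony, and nothing here suggests a million cells is too few.

Finally, separately grown and treated flasks give us independent culture replicates, and eight leaves two spares per line for contamination or a clog. Given your counts and recovery, I am confident that is enough. Place the order for eight cultures per line.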